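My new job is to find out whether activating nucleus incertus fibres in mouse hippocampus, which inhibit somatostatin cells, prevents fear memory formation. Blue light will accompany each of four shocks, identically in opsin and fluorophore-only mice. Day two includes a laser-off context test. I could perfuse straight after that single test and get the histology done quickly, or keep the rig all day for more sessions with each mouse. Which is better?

Stray blue light acting as a visual cue is the familiar objection, but the controls will see it too. The less obvious issue is that I'd be creating an internal state for the lesson and leaving it out of the exam. Retrieval can come to rely on that state, and then an animal that has learned behaves as though it hasn't.

Although I'm activating a pathway, its effect is to silence somatostatin cells. That disinhibits some principal cells, which probably get preferential entry into the memory. If the chamber can't reactivate them, I'll overstate the loss, and perfusion will end any chance of finding out. Labs don't all get the same results, so I have to see what ours does.

I'll keep the rig. Low freezing with the laser off doesn't establish failed formation when turning it back on might bring the memory out. Each mouse will get two minutes off, three on and two off, without shocks, through the same fibres at the same settings. This pathway can evoke freezing in a novel context, but other manipulations may work only in the training context, so I'll use both, counterbalanced, before the laser-off test.

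I'll also check light alone before conditioning, and add opsin mice shocked without it. Any rise should appear within about a minute and subside afterwards. I'll suggest impaired formation only if all tests show poor recall, the manipulation is verified and the controls have learned.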